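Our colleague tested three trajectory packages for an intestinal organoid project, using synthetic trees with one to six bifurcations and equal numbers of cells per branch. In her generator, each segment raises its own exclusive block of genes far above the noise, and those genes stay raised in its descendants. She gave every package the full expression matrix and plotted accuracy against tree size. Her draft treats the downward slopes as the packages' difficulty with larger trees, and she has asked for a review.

Her reading is sound. Such slopes become ambiguous when a generator lets new branches wander back beside earlier ones, as Splatter's paths mode can, because the data then stop matching their labels. Here, every segment moves along its own set of genes, and nothing reverses that movement. Non-adjacent segments therefore stay apart however many are added. If a package collapses them during its own dimensionality reduction, that counts as part of its performance. She should keep all six levels, compare the curves as planned, and report the declines as limitations of the packages on these trees.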